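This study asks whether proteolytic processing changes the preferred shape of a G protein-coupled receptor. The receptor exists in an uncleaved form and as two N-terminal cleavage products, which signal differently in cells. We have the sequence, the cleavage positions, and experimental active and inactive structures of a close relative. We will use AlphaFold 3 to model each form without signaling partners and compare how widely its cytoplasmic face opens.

A receptor predicted alone can supply its own partner. AlphaFold 3 may place the disordered C-terminal tail in the cavity used by G protein or arrestin, which is expected to favor open helices. Low pLDDT does not prevent this, and erasing the tail afterward leaves the helices where they were built. Our primary analysis will therefore use new predictions from truncated input.

1. We will inspect full-length models with all residues visible, count those with the tail in the cavity, and compare their opening with the rest. The frequency and size of this effect are not established, so we must measure them here.

2. We will end the input just after helix 8, guided by structures and the drop in pLDDT. We will accept the boundary only if helix 8 still folds and a nearby cut gives similar results.

3. Each form will be submitted separately with its mature N-terminus, no signal peptide, and the same C-terminal boundary. We will record N-terminal entry into the ligand pocket, including for the uncleaved form.

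4. We will run 20 seeds with five models each, giving 100 models per form.

5. We will measure the intracellular Cα distances 3.50 to 6.36 and 5.58 to 8.47, in generic numbering, plus two distances across the ligand pocket. Each pair will be plotted as a two-dimensional histogram with the experimental structures marked.

6. We will compare full-length and truncated ensembles. Opening that disappears will implicate the tail. Opening that persists may reflect N-terminal docking or training bias.

7. We will compare the three forms using only their truncated ensembles.

Model frequencies are not equilibrium populations, and truncation could remove real regulation if this receptor binds its own tail. Differences will be reported as hypotheses for testing by mutation, recruitment assays, or conformational sensors.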